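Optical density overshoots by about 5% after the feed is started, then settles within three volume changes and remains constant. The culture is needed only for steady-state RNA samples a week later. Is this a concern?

No, this isn't a concern. A small overshoot is normal as cells adjust from batch growth to nutrient limitation, and yours settles long before sampling. A week at typical dilution rates gives well over the usual five to ten volume changes, so carry on as planned.

On the day, confirm that density and flow rate are unchanged, then harvest quickly and freeze immediately, since expression can shift within minutes of cells leaving the vessel.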